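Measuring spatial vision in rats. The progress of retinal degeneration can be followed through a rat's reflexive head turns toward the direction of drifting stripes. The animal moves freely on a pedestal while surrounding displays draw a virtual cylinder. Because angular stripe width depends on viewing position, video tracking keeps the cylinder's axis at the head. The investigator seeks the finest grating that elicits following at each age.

Geometry alone would favor immediate correction of the axis. Each correction, however, is itself a visual event, widening stripes on one side and narrowing them opposite. Rapid widening can act as a looming stimulus. The resulting startle displaces the axis again, and animal and display may oscillate together.

The remedy is intentionally sluggish recentering. The axis is placed at the mean head position over the preceding 0.7 seconds or so, while stripe rotation and the head angles used for scoring bypass the filter. The investigator then logs head and axis positions in live rats and prolongs the average until self-sustaining bouts of jerking cease. Tuning against recordings addresses only tracker noise, since recordings cannot react. The chosen duration is retained at all ages.

The price is a temporary fractional error in spatial frequency of up to about d/D, where d is the head's offset from the axis and D is screen distance. Larger pedestals permit larger offsets.

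This practice derives from qualitative observations in mice, so both the reaction and the appropriate duration need checking in rats.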